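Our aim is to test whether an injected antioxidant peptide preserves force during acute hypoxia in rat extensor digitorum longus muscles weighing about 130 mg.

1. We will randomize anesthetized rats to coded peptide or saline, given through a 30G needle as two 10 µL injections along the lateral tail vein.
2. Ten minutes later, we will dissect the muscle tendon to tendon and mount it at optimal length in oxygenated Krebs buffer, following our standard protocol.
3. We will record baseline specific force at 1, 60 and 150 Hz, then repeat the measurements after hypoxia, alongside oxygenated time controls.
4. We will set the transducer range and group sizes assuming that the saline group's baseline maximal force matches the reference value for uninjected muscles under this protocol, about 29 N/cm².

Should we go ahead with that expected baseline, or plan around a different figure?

The saline group differs from the reference muscles only in having been injected, so I am looking for a way that injection could change force. A needle entering a 130 mg muscle could tear fibers, and fluid deposited there could add weight and lower the calculated specific force. But these injections go into the tail vein, and the muscle is untouched until dissection. Even a missed vein would leave the fluid in the tail.

Could the volume matter systemically? Two 10 µL injections add 20 µL to a circulation of roughly 15 to 20 mL, or about one part in a thousand. That is far too little to dilute the blood appreciably or swell a hindlimb muscle. The ten-minute wait may govern how much peptide reaches the fibers, but it has no bearing on what saline does to baseline force.

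I pause longer over time in the bath. A muscle this thick receives oxygen only by diffusion, so longer equilibration and repeated tetani can eventually cost force as the core runs short, particularly in warm buffer. That would worry me if 29 N/cm² had been borrowed from small mouse muscles or from a preparation with an intact blood supply. It comes from this same protocol, however, so any such loss before baseline should already be reflected in the figure. Later deterioration is what the oxygenated time controls will measure, and the imposed hypoxia comes after the reading in question.

For the transducer, I need the absolute force. Assuming a fiber length of about 13 mm and a density of 1.06 g/cm³, the cross section is a little over 0.09 cm². That predicts a maximal tetanus near 2.7 N, which a 5 N range would accommodate with room for stronger muscles.

I am fairly confident that the saline group will match uninjected muscles within ordinary animal variation. I would go ahead with 29 N/cm² for both the transducer range and the group sizes.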